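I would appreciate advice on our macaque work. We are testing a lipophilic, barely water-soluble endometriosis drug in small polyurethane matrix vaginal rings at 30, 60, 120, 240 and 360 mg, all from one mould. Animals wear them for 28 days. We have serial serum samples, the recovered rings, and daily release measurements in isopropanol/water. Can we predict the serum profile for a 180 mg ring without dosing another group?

Probably, but base the prediction on what left the recovered rings. Your solvent test shows how fast the matrix can supply drug. In an animal, the little fluid available may saturate, after which delivery depends on how quickly dissolved drug is removed. Solvent-based or square-root scaling would then promise increases that never occur.

Start by extracting the rings and subtracting residual drug from initial content. Also test fresh rings in aqueous medium. Be suspicious if those curves overlap and the worn rings remain mostly full, having lost much less than in solvent. A closed flask can saturate on its own, so require similar losses at two worn loadings. If 120 and 240 mg delivered the same mass, expect that mass from 180 mg too.

To obtain the time course, repeat the solvent test with samples inside the first eight hours, since daily sampling cannot resolve the burst. Fit each loading with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 represents the burst, A the fast pool, and B the loading minus both.

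Now replace α and β with α/(1 + γ) and β/(1 + γ), leaving the amounts alone. Find the γ that gives the mean 28-day loss. You need five separate values, because a single one cannot describe delivery that levels off. Fit them against loading, perhaps quadratically, and interpolate at 180 mg. Apply that value to a solvent curve measured for the new ring, and never extrapolate beyond your range.

Pass the slowed rates to a population pharmacokinetic model, allowing different absorption rates for burst and sustained release and log-normal variation in γ. Fit serum levels and each animal's released mass simultaneously.

Finally, omit the 120 mg group, refit, and aim to predict its area under the curve and peak within 10%. Support comes from just one human product, with weaker performance on peaks, so your species and polymer need this check.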